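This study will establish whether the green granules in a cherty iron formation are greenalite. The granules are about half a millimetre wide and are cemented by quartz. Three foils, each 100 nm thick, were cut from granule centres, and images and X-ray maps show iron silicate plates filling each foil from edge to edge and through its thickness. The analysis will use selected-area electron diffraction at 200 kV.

We will record patterns at low dose and index them directly. When nanocrystals lie buried in quartz, it pays to irradiate first, because the quartz amorphizes sooner and its reflections and double diffraction disappear. These foils put no quartz in the beam path, so that exposure would only risk damaging the silicate.

We will therefore orient several plates edge-on and convert each calibrated spot distance |g| to a spacing, using d = 1/|g|. An assignment to greenalite will require the roughly 23 Å superlattice alongside the 7.2 Å basal repeat, which related silicates share.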